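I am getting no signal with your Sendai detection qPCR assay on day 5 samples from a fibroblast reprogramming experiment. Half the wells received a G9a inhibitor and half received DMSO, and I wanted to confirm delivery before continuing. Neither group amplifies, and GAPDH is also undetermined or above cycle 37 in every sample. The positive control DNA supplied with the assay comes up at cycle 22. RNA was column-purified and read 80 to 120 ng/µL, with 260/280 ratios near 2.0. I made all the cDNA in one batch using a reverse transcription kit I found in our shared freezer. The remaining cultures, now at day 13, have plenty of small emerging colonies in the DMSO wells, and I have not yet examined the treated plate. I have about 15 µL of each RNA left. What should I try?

The reverse transcription most likely failed. GAPDH is missing in both groups, while the control DNA shows that the qPCR works.

Remake cDNA from two samples and a known good RNA using a fresh kit, about 500 ng each, with random hexamers, since oligo(dT) misses Sendai genomic RNA. Dilute it 1:5 and run GAPDH and Sendai, including a no-RT control. Expect GAPDH around cycles 16 to 22, then process the rest.

If only the good RNA works, check yours for degradation and try a tenfold dilution to reveal inhibitors. If GAPDH alone fails, replace that assay.

Keep the cultures going, because the DMSO colonies already indicate delivery. If needed, harvest a spare DMSO well, as Sendai should still be readily detectable. Look at the treated plate today, since the G9a/DNMT1 inhibitor CM272 can prevent Sendai colonies, probably through an antiviral response, and yours might too. If it has none, compare Sendai and MX1 between groups in the new cDNA.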